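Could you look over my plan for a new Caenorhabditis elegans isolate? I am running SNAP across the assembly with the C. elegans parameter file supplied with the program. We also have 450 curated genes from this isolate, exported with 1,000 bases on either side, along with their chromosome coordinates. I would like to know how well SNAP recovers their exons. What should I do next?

Go ahead and score the chromosome predictions against your curated genes, counting only between each start and stop codon. An exon is correct if both boundaries agree. Divide correct exons by curated exons for sensitivity, and by predicted exons for specificity.

Flank length needs tuning for each program when the exported genes are used for training, because the flanks then shape the intergenic model. You are using the supplied parameter file, so your 1,000-base flanks never enter the model. Keep the export as it is and report the two scores.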